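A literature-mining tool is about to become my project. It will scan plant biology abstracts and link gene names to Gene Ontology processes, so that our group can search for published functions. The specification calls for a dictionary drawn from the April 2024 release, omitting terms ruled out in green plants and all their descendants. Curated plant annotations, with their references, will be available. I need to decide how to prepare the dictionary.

My tool can only recognize what its dictionary contains. In this release, the specified cut removes epidermal cell fate specification, although curators use it for Arabidopsis root genes. I would be unable to tag that published function.

I don't know how many others would go, so I will intersect the omitted terms with curated plant annotations, with and without following "regulates" links. Each match sends me to its reference. I will substitute a fitting plant term, keep a well-supported one, or reject an unsupported annotation. Then I will make the remaining cuts and compile the dictionary.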